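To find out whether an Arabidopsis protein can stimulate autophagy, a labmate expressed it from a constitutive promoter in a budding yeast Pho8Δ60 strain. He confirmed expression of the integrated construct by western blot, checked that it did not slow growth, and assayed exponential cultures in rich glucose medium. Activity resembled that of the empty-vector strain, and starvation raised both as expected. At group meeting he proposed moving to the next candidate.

His controls show that the protein is made and the reporter works, but they leave his question unanswered. Growing yeast continually spread their activated Pho8Δ60 among new cells. In a simple model, the excess over background settles at flux × doubling time / ln 2, so faster division means less signal for the same autophagy. Having both strains divide at one rate still compresses the difference against a fixed background. The starved samples looked convincing partly because they had stopped dividing.

The most useful next experiment is a four-to-eight-hour hydroxyurea arrest, which lets the enzyme collect in fed cells.

He should begin with a minimum of three cultures each of the expressing and empty-vector strains, held in exponential growth overnight at 30 °C, ideally including synthetic medium. After diluting to OD600 0.3 and removing an initial sample, he should make three portions. The first receives one-ninth of its volume of fresh 2 M hydroxyurea in the same medium, for 200 mM final. Rapamycin is unsuitable because it would turn on autophagy in both strains. The second receives medium alone and is diluted to keep it growing. The third spends four hours without nitrogen.

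He should then take 15–20 OD units from the first two portions at four and eight hours, logging OD to see that the drug is slowing growth. The deciding comparison is activity per unit protein in the arrested cultures. A climb with the plant protein and none with empty vector supports induction. If empty vector climbs too, the drug is confounding the test.

Any positive needs following up. A Sch9 phospho-Thr737 blot, with starved cells as reference, tests whether TORC1 stayed on. Dependence on Atg17 but not Atg19 supports bulk uptake. Autophagic bodies seen by electron microscopy in drug-free pep4Δ cells expressing the protein would show that hydroxyurea is not required.

The approach has been shown only for a hyperactive yeast Atg13, and dilution remains the likely explanation rather than a proven one. Continued mass gain also prevents reading absolute flux. Even so, he should keep this candidate listed as unresolved until he has the arrested samples.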